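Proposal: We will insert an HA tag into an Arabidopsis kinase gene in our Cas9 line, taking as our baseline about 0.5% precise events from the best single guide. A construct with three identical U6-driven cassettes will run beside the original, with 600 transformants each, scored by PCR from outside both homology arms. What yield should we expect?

Review: Repeated promoters raise fears of silencing, but yours are U6, which appears to tolerate repetition here. The plan also resembles those in which more input gives a worse product, as when a thick anti-scarring coating makes an implant scar more, probably by roughening it.

That reversal requires a process already near its optimum. With a guide giving a few percent precise knock-ins, added cassettes may cut no better and can depress precise yield severalfold while junction positives stay common. One cassette is therefore the default.

Your baseline, however, is 0.5%, the kind of poor targeting at which three copies can help. Go ahead as written. About 2% is a reasonable hope, though the evidence is thin and varies among labs. Your planned comparison will check it: look for roughly twelve full-length events against three, and compare the counts with Fisher's exact test.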